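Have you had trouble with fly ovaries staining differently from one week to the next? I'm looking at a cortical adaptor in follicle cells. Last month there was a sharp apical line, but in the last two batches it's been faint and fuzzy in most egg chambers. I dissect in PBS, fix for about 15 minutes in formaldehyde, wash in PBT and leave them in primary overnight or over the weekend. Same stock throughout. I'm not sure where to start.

Ovary staining often drifts like this, and I'd suspect the fixative first. Formaldehyde deteriorates after opening or dilution, and an underfixed cortical adaptor can wash away in PBT, especially over a weekend.

Make 4% from a fresh ampoule of methanol-free formaldehyde and fix for a timed 20 minutes at room temperature with rocking. Tease the ovarioles apart first, use 0.1% Triton in the PBT, and keep the primary to one night at 4°C.

Next I'd consider the tissue, since cortical proteins can shift while ovaries sit in PBS or when females are poorly fed. Use young females given wet yeast for two days, dissect in room temperature Schneider's medium, and fix within ten minutes. The third candidate is a tired primary, particularly if it's reused or repeatedly thawed.

To separate these, split one quick dissection between old and new fixative, and stain each half with your current and a fresh antibody aliquot. Compare the same stages at identical settings. Whichever replacement restores the line is your answer, and if all four look good, blame the earlier handling or long incubation. Include phalloidin, as ragged apical actin points to damaged or badly fixed tissue.

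If all four stay fuzzy, stain for aPKC. A sharp aPKC line would send me to a new antibody lot and a backup copy of the stock.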